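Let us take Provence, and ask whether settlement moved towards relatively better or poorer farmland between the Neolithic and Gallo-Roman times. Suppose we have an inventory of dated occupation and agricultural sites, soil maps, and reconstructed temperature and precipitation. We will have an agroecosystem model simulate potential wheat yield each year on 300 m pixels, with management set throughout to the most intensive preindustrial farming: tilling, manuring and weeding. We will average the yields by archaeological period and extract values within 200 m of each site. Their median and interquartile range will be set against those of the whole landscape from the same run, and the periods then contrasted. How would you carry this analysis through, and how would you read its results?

What does my yield figure respond to? With management fixed, it varies with soil and climate, so it is an index of land quality. My first worry is that Neolithic farmers did not all manure and weed intensively. But I am comparing sites with the landscape from the same run, so a general uplift largely cancels. To reverse the result, intensity would have to reorder good and poor land substantially. Manure can narrow fertility differences, but in Provence much of the contrast comes from water supply, soil depth and elevation, which it barely changes. I would expect the size of the advantage to shift more than its direction, and fixing management avoids building an assumed history into the answer.

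What would I see if preferences never changed? Raw site yields could still move with climate, but sites would keep roughly the same rank within their landscape. If land quality played no part, they would sit near the 50th percentile. Uneven discovery could mimic a shift, particularly if alluvium hides Neolithic sites on good valley soils. That would matter most if the contrast came mainly from floodplains, which I can check by omitting them from both sites and background.

I would therefore proceed as planned, averaging yields by period and reducing each 200 m buffer to one area-weighted value, since it touches only a few pixels. I would plot site and landscape medians and interquartile ranges together, then express each site as a percentile of its own period's landscape. A rising median percentile towards Gallo-Roman times means recorded settlement moved to relatively better wheat land, a falling one means poorer land, and a stable one means no relative shift. A wider range with a falling lower quartile suggests expansion onto marginal ground. I would read these as changes in relative land quality, without treating the yields as actual harvests.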